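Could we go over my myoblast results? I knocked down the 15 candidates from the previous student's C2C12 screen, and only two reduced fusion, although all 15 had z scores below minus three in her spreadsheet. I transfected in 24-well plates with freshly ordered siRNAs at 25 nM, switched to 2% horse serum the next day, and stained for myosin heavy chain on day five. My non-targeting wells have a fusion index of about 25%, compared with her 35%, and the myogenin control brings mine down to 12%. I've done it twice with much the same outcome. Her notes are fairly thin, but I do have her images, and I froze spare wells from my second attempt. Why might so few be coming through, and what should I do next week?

My best bet is that many of the original hits were off-target effects or noise, but your assay also looks too weak to dismiss them yet. Good myogenin knockdown should nearly abolish fusion, and yours only halves it, so milder effects could easily disappear.

Start with her data. Check whether your siRNA sequences match hers, since seed effects generally won't carry over to new sequences. Then run her images through your analysis, looking at nuclear counts and plate positions. Sparse wells would suggest that fusion fell through cell loss, while hits clustered at the edges suggest a plate artifact. If her controls score 25% in your hands, the baseline difference is just scoring.

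The next suspect is weak or fading knockdown. If your frozen wells are suitable for RNA, run qPCR for myogenin, the two that worked and several failures. Knockdown of 70% or more without a phenotype argues against a candidate. Poor knockdown in day five samples is ambiguous, because expression may have recovered.

Sluggish differentiation could also be narrowing your window. Next week, thaw low-passage cells and set up a controls-only test, comparing your current method with reverse transfection at 25 and 50 nM, at two densities. Aim for about 90% confluence at the switch, refresh the medium daily, and try her horse serum lot if any remains. Collect RNA 48 hours after transfection and stain on days three and five.

Once myogenin brings fusion down to around 5%, retest all 15, with her sequences alongside yours if they differ. If only hers work despite similar knockdown, they are probably off-target. If the same two are all that survive, that's a believable yield from an siRNA screen, and I'd move on to confirming them by rescue or CRISPR.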